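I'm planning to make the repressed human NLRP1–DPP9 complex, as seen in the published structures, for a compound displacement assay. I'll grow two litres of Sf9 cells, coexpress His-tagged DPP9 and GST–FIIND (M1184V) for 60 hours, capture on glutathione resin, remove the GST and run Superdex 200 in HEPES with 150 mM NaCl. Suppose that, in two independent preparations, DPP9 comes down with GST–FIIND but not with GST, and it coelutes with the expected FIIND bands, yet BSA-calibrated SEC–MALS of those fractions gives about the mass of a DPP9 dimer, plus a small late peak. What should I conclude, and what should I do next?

You would have evidence that the proteins associate, but not that you have the repressed complex. In that assembly, each DPP9 subunit holds one intact, autoprocessed FIIND and a second, freed UPA fragment, whose N-terminus enters the active site. A fully occupied dimer should be roughly 100 kDa heavier than DPP9 alone, so your measured particles would be mostly empty.

A calibration error is unlikely to hide that much mass, since MALS does not depend on shape and these proteins should have refractive increments close to BSA's. Binding to the tag or resin is answered by your GST control, and two preparations argue against an accident. Coelution is less reassuring, because a small occupied fraction can supply visible bands.

The likeliest explanation, I think, is that the complex comes apart as you purify it. DPP9 was captured through FIIND, so it was bound at that point. The resin concentrates FIIND, and dimeric GST can present two copies together. Cleavage removes that help, and each column then dilutes the sample and separates the partners. The late peak could be released FIIND, although leftover GST is also possible.

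Weak binding may itself reflect a shortage of free UPA. Your construct makes ZU5 and UPA in equal amounts, and they tend to stay together after autoprocessing, although laboratories differ on whether this leaves too little free UPA to build the complex. M1184V favours cleavage but does not ensure release, and a gel shows the same bands either way. More culture would not change that ratio. This matters because active-site compounds compete with the freed fragment, so a preparation lacking it could give misleading displacement results.

Hold the assay and make a preparation that also coexpresses separate UPA, as a ubiquitin fusion that is cleaved to expose the native Ser1213. Compare it with your existing material by SEC–MALS over about a tenfold loading range. Rising mass with concentration would indicate dissociation, while a gain specific to added UPA would implicate the missing fragment. Proceed only with material that stays assembled near your assay concentration.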